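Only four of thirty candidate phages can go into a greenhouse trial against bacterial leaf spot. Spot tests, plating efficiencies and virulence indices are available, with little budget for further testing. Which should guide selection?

Let plating efficiency guide the shortlist, then use virulence index to rank within it. Plating efficiency shows that a phage reproduces on your target strains, while virulence index shows how well it suppresses them in broth. Use spot tests only to exclude negatives, since concentrated lysate can clear a lawn without productive infection.

Keep phages with an efficiency of at least 0.1, preferably above 0.5, on the strain you will inoculate. Rank these by virulence, provided the indices came from the same host and conditions. The index usually stops when the control reaches stationary phase, so if a phage plates well but scores poorly, check its existing curves for later lysis before dropping it. Then choose four good performers with different host range patterns, since the top four could be near duplicates defeated by the same resistance mutation. Drop any that are hard to grow to high titre or known to be temperate.

Spend the remaining money on the best six to eight. Survival on leaves often limits performance, and none of your measurements captures it, so spray a few plants and titre leaf washes immediately and after 24 and 48 hours. If you plan a cocktail, also test whether colonies resistant to each phage remain sensitive to the others.

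In the trial, apply around 10^8 PFU/mL in the evening, shortly before inoculation, and avoid mixing with copper. Adding about 0.75% skim milk helps the phages persist.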